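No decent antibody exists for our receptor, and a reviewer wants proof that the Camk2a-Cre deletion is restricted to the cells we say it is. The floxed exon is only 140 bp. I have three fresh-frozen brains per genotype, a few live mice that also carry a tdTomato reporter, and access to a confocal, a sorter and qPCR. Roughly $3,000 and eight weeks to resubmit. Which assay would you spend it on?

I'd spend it on BaseScope, with a custom probe inside the floxed exon, on your fresh-frozen brains. Standard RNAscope needs roughly 300 bases or more, whereas BaseScope handles 140 and shows where the deletion occurred. A whole-transcript probe could mislead because the deleted allele may still make RNA.

Order now, as design and delivery can take a few weeks, and get a quote because the duplex kit and probes could use most of your budget. Pair the exon probe with a marker for your target cells, such as Slc17a7 in cortex or hippocampus, and with Gad1 on adjacent sections. The readout is chromogenic, so brightfield is enough. Pilot with positive and negative control probes, then process both genotypes together. Count dots per cell blind in target cells, spared cells and a region without Cre, reporting by mouse. Preserved signal in the spared cells is what answers the reviewer.

If your receptor is expressed in striatum, also pair the exon probe with Chat there. The BAC Camk2a-iCre line recombines in most striatal cholinergic interneurons, which are too sparse to notice without a marker. Other lines may differ, so check yours before calling these cells spared.

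If the transcript is too scarce or the quote too high, sort tdTomato-positive and negative cells and run genomic qPCR for the exon against an undeleted stretch of the gene, provided those reporter mice are also floxed. This is cheaper, but adult neurons dissociate poorly and the negative fraction will be mostly glia. Keep those mice until the pilot works. Reporter images alone won't prove deletion at your locus.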